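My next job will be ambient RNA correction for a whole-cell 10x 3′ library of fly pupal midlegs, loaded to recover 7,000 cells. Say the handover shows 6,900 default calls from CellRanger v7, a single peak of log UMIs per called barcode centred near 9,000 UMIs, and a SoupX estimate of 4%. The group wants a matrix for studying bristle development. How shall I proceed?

SoupX's estimate can be inflated in pupal leg libraries when CellRanger calls a surplus of low-UMI barcodes. Here the calls match the loading and form one well-covered peak, so there is no such surplus. The 4% is also ordinary for whole cells.

I'll keep the default calls and run `adjustCounts` with the existing estimate. After our standard removal of cells with under 450 genes or over 10% mitochondrial reads, I'll send the group their matrix.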